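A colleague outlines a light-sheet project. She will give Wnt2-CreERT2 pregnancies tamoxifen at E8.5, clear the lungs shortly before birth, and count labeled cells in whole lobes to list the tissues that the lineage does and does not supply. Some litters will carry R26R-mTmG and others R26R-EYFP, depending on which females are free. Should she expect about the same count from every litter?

Treating Rosa26 reporters as interchangeable is common, but here it would pool very different counts. With this driver and pulse, expect EYFP typically to label over ten times more lung cells than mTmG, probably because it recombines more readily. The mTmG lobes would badly understate the lineage and could miss a real fate. List any unlabeled tissue as "not detected" until you have searched it closely with a cell-type marker and compared the reporters in littermates. For the main series, set up all the matings with EYFP females.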